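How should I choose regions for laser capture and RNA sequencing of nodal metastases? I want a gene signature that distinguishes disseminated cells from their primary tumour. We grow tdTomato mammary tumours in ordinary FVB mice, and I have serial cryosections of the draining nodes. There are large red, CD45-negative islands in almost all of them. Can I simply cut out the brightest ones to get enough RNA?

First establish that those islands are tumour, or your signature may describe B-cell follicles. Follicular dendritic cells in immunocompetent mice hold tdTomato shed by the primary, independently of metastasis, and they are CD45-negative too.

Stain neighbouring guide sections for CD21/35 and IgD. Reject red webs overlapping CD21/35-bright networks within IgD-outlined follicles. Capture only intact, nucleated cells filled with reporter and lacking both markers, and compare animals with similarly sized primaries.

This rests on one mammary model, so check your own overlays before sequencing. Abundant Cr2 or Cxcl13 transcripts afterwards would suggest follicular contamination.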